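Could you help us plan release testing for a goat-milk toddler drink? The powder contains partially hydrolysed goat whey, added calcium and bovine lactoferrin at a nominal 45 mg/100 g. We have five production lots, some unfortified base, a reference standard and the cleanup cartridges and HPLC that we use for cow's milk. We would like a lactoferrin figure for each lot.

Most people would try pH 8 phosphate before heparin cleanup, and it often works. However, calibration misses preparation losses, and laboratories get inconsistent recoveries from hydrolysed formula for unknown reasons. Spike your base, extract twice in warm buffer and subtract the unspiked result.

Should less than 90% return, use phosphate with all four of 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Set it to pH 6.0, as higher pH reduces its recovery. At your low content, consider a third extraction. Evidence for this buffer is thin, so recheck recovery.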